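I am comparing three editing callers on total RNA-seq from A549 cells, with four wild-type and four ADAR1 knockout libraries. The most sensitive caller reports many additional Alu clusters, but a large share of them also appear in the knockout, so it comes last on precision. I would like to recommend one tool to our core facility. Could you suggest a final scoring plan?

Most people would first count every call shared with the ADAR1 knockout as false. That penalizes sensitive callers, since ADAR2 alone can support almost half of Alu cluster editing, largely intronic. Sequence an ADAR1/ADAR2 double knockout and rescore. With E = G/(A+G), an adequately covered cluster is true when 1 − E(double)/E(wild type) ≥ 0.85, whatever the single knockout shows. It is false when essentially unchanged, and otherwise ambiguous. Experience elsewhere is mixed, so gauge your own residual by calling each knockout separately and comparing editing-type clusters with C-to-T and G-to-A controls.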